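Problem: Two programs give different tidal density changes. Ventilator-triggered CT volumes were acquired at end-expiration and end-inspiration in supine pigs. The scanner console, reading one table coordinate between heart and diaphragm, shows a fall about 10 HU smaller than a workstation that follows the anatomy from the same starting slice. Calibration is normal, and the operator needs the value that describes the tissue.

Likely cause: The console compares different tissue. Inspiration shifts lung caudally, and porcine lung at this level is roughly 3 HU/mm denser towards the hila. Three or four millimetres of travel can therefore erase about 10 HU of the fall.

Action: Verify the workstation's alignment and use its tracked value. Treat the console's fall as probably conservative.

Check: The gradient has not appeared in every laboratory. Measure it across three neighbouring inspiratory slices, excluding large vessels and bronchi, and see whether gradient multiplied by caudal displacement accounts for the discrepancy.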